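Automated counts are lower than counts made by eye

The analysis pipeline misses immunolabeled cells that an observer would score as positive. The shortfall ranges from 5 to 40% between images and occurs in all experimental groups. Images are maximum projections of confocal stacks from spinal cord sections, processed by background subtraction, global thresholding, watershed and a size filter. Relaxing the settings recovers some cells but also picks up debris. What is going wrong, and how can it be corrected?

The global threshold is the most likely culprit. One cutoff cannot accommodate differences in brightness between sections, or between gray and white matter, so dim cells are lost, and lowering it admits debris. Maximum projection adds to the problem by raising background and merging cells at different depths.

To check, overlay manual marks on each intermediate image for about five good and five bad examples, and see where the missed cells disappear.

- If they vanish at thresholding, use a local threshold with a window two to three cell diameters wide, after a median filter of one or two pixels.
- If they merge with neighbors, segment in 3D or project thinner substacks, and seed the watershed from nuclei.
- If they fade during background subtraction, increase the rolling ball radius to comfortably exceed that of the largest cell. Motor neurons are easily hollowed out.
- If the size filter removes them, look for fragments produced by thresholding or watershed, and set limits in µm² from measured cells.

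The most reliable correction is usually to separate finding cells from deciding whether they are positive. Segment on an independent channel, such as NeuN for neurons or DAPI for a nuclear marker, then measure the label in each object against local background. Set the cutoff using negative control tissue or known negative cells. Most debris drops out because it has no nucleus. Without such a channel, try Cellpose, or train an ilastik classifier with debris as its own class.

Validate on 15 to 20 images not used for tuning, covering all groups and counted blind by two observers. Give them the same data as the pipeline, since scrolling through a stack reveals cells that a projection hides. Record misses and false detections separately, aim for agreement close to that between observers, then lock the settings and rerun everything.

If that fails, use blinded manual counts on systematically sampled sections. The shortfall is too variable for a single correction factor.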